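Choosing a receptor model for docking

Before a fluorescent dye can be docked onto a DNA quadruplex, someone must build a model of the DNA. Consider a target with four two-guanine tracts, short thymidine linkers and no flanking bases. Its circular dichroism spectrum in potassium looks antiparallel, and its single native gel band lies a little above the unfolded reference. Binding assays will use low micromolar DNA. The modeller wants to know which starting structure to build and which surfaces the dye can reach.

Most people would first build a two-stranded receptor to account for the slow band. That risks docking the dye into an interface that does not exist. A lone strand with two tetrads and three anticlockwise lateral loops can migrate just as slowly, so strand number must be settled before any coordinates are chosen.

Begin with imino NMR of cold-equilibrated DNA. Several resonances above 12.0 ppm argue for one strand, while a cluster below 11.7 ppm argues for more. A count of eight fits either a monomer or a symmetric dimer. Next, exchange into D2O, where overnight survivors reveal the buried tetrads of a multimer and immediate loss fits a two-tetrad monomer. Identify monomer resonances in mixtures by their relative growth after separate tenfold reductions in DNA and potassium.

The model must represent the binding assay, which is far more dilute than the NMR tube. At assay concentration, look for multimer hysteresis at 295 nm, ramping at 0.2°C per minute. If the evidence agrees on one strand, establish its topology by two-dimensional NMR and dock against that structure.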